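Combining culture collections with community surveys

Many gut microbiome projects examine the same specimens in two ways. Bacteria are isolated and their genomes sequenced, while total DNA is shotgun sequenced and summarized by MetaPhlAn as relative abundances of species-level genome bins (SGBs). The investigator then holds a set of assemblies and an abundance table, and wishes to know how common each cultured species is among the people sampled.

The task is to find the row in which the profiler would report each isolate. Choosing the nearest reference by average nucleotide identity (ANI) usually finds it, but the profiler relies on marker genes and sometimes places an entire bin's isolates elsewhere. A join on ANI labels then gives them all false absences or another bin's abundances. Matching database releases does not prevent this, and a second whole-genome comparison cannot reveal it. The profiler itself must be tested.

1. Run FastANI against each SGB's centroid, or a representative where none exists, from the release used for profiling.
2. Provisionally accept the best hit with ANI above 94% and aligned fraction above 30%. Aligned fraction is matched fragments divided by total query fragments.
3. Select all failures and random members of every assigned bin, including those with excellent matches. Three to five per bin is an untested starting point. For a few hundred genomes, select everything.
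4. Simulate reads from each genome separately, for example with ART, at tenfold coverage and the metagenomes' read length.
5. Profile them using the original software version, database and settings. A pure isolate should give one dominant SGB, while several substantial hits suggest contamination or ambiguous markers.
6. Cross-tabulate the two labels and retain agreements. If all tested members receive the same alternative, relabel the whole bin. If they differ, profile every member and decide individually.
7. Assign ANI failures their profiler label, and exclude genomes that neither route places.
8. Record both labels and the decision. Join on the identifier exactly as printed, with any group suffix.

Finally, revisit bins that are often cultured but never reported. Where an isolate's own reads go undetected, its abundance is unknown rather than zero.

Relabelling makes the datasets compatible without establishing which taxonomy is correct. The cutoffs are working choices, and the mismatch rate must be measured for each collection. Abundances obtained by mapping directly to the isolate genomes need no such check.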